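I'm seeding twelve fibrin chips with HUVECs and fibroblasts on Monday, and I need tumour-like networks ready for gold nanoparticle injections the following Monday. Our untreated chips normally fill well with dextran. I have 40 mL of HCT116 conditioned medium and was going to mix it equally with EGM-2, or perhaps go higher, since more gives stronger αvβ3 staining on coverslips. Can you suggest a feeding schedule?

Cut back to one part HCT116 medium in three, beginning at 48 hours. Equal parts or higher buys stronger staining at the price of distorted vessels that may not fill. Let dextran flow on injection day pick the dose, and include a more dilute arm, because this guideline comes from qualitative observations with one line.

Stop the VEGF and FGF supplements after the first day, controls included, as that is the regimen on which one-third works. Alongside, try keeping them in some treated and untreated chips, since unconditioned networks can perfuse that way.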